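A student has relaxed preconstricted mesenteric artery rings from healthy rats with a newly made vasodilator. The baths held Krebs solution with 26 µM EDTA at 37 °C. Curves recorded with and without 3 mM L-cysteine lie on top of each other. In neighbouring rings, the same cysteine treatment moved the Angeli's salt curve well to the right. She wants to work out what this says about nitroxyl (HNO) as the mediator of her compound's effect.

Suppose a donor at concentration C delivers HNO in proportion to C, and a fraction f escapes cysteine. Matching the control response then requires C/f, so:

EC50 with cysteine = control EC50/f

ΔpEC50 = control pEC50 − pEC50 with cysteine = −log10(f)

Fold shift = 10^ΔpEC50 = 1/f

If HNO delivery is capped, the maximum can fall instead. Either change would support HNO involvement without proving it.

Overlapping curves thus have two explanations: relaxation does not depend on accessible HNO, or scavenging failed and f is near 1. The second arises in chelator-free Krebs, where even a known donor can escape inhibition in healthy mesenteric arteries, possibly because trace copper oxidises HNO to nitric oxide.

These baths contained EDTA, and the Angeli's salt shift confirms that f was well below 1. The ordinary reading therefore holds. She should report ΔpEC50 and the change in maximum with confidence intervals. Provided these exclude meaningful inhibition, her data argue against extracellular HNO as the mediator, and no repeat is needed.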